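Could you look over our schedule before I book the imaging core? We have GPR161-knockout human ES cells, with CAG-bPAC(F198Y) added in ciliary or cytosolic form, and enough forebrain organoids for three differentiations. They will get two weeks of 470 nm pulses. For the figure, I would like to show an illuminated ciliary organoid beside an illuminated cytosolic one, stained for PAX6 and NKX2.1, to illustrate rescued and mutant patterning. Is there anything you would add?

I would change the mutant panel, because your illuminated cytosolic organoids will probably be rescued as well. With strong expression over two weeks, cAMP made outside the cilium also suppresses ventral fate in this background.

First, use the illuminated parental knockout to show mutant patterning, and present both bPAC lines as treatments.

Second, give some parental organoids continuous 500 nM forskolin. If global cAMP elevation restores dorsal identity, plan on the cytosolic enzyme doing likewise.

Third, include dark siblings of all three lines, handled under 660 nm light. Begin illumination at 100 ms every two minutes, since longer pulses can harm viability.

Fourth, count NKX2.1 and PAX6 separately, because one need not rise as the other falls. Work out how far light lowers the ventral fraction for each construct, and put a confidence interval on the difference between those reductions.

This expectation rests on little direct evidence, so stain an early batch before booking. If you want a figure about ciliary specificity, reduce light or expression and measure cAMP in each compartment to see whether a selective range exists.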